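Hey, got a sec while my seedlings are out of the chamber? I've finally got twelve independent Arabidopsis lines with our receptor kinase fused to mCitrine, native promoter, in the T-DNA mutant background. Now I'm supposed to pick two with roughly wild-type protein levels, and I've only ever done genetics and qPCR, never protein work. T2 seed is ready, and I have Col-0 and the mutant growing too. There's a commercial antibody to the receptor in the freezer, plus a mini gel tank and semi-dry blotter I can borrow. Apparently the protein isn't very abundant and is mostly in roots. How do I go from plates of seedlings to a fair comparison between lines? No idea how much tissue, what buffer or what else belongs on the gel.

Blot root extracts with the receptor antibody, since anti-GFP can't compare your lines with Col-0. First try just Col-0, the mutant and two lines. You want a Col-0 band that's missing from the mutant, with the fusion about 27 kDa higher.

Check the datasheet too. An antibody against a short peptide at the tagged end may need that end free, so even a polyclonal can underreport the fusion or miss it entirely. If yours is one, use an antibody against another region for the Col-0 comparison. Probe a duplicate pilot blot with anti-GFP, which recognises mCitrine, before calling any line a non-expresser.

Grow seedlings vertically for 7 to 10 days and freeze 50 to 100 mg of roots per line, roughly 100 or more seedlings. Grind frozen, then add 2 µl per mg of cold 50 mM Tris pH 7.5, 150 mM NaCl, 10% glycerol, 1 mM EDTA, 1% Triton, 0.5% deoxycholate and protease inhibitors. Leave on ice for 30 minutes, spin cold at 16,000 g for ten, and measure the supernatant by BCA.

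Heat in reducing sample buffer at 65°C for ten minutes, as boiling can aggregate receptors. Load 30 to 40 µg on a 7.5% gel, always including a ladder, the mutant, and Col-0 at half, equal and double loading. Transfer to PVDF, normalise to Ponceau, block in 5% milk and probe overnight at 4°C, starting at 1:1,000.

If it's faint, enrich microsomes at 100,000 g from detergent-free extract. If you have no antibody that reliably detects both forms, rank with anti-GFP and use qPCR as a rough link to Col-0. T2 pools segregate, so single-locus homozygotes may give twice the unselected pool's signal. Keep four lines that rescue, and choose your two from three independent sowings of homozygous T3s.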